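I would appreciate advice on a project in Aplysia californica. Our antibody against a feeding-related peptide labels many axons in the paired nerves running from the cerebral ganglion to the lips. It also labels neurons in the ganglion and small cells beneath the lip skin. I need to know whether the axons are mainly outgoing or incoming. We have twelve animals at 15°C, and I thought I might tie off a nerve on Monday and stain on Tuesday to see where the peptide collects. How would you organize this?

Leave the tie in place until Thursday, a full 72 hours, and look for the segment that loses staining. Transport speed makes Tuesday seem reasonable, but peptide may never collect visibly at the knot. Fading probably follows degeneration of axons separated from their cell bodies, which is slower. A nerve can look normal after one day and be unreliable after two.

1. Anesthetize the animal, keep its body in cooled, aerated seawater, and expose the nerve through a small incision.
2. Tie an unbranched stretch with 6-0 silk, tightly enough to effectively sever the axons. Leave enough length to examine on both sides, and keep the opposite nerve untouched.
3. Suture, seal with cyanoacrylate, and return the animal to its tank. Check that it resumes eating in about a day.
4. At 72 hours, remove the ganglion with both nerves attached. Fix overnight in 4% paraformaldehyde, 0.2% picric acid and 25% sucrose in 0.1 M phosphate buffer.
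5. Immunostain, and compare the whole length of each segment with the untouched nerve. Without that reference, you cannot tell whether one side dimmed or the other brightened.
6. Read loss between the ganglion and the knot as mostly incoming axons, and loss toward the lips as mostly outgoing ones. The connected side may look entirely normal. Remaining fibers may be incompletely degenerated or may run the other way.
7. Backfill toward the suspected source with biocytin and stain for the peptide. Use several preparations, because small cells fill poorly.

The evidence for three days is thin and concerns one peptide in the esophageal nerve, so treat it as a starting point for yours. Reserve a few animals for a later harvest, perhaps day five. If Thursday's nerves show no change, the question is still open.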